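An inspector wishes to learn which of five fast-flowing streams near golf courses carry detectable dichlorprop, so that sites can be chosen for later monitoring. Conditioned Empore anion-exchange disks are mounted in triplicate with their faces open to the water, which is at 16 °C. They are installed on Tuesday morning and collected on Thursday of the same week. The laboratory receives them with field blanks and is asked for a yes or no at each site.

Uncovered disks become a concern when they spend about a week or longer in a strong current, where they can weaken enough to hinder processing. These were submerged for two days, comfortably within the one to four days suited to screening. Their rapid uptake is an advantage, and ordinary analysis can proceed.

Log the appearance of each disk, dry it, and elute with 10 mL of 9:1 ethyl acetate/acetic acid. Remove all the acetic acid by evaporation, methylate the residue, and analyse it alongside standards. Take the field blanks and some spiked disks through the same procedure. The blanks reveal contamination, while the spikes show whether dichlorprop would have been recovered if present.

Report a stream as positive when the compound's identity is confirmed and its signal exceeds both the detection limit and the blank, checking that the triplicates agree. Report the others as not detected during the exposure. Because the inspector has asked only about presence, no sampling rate is needed, and the positive streams can go straight onto the monitoring schedule.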